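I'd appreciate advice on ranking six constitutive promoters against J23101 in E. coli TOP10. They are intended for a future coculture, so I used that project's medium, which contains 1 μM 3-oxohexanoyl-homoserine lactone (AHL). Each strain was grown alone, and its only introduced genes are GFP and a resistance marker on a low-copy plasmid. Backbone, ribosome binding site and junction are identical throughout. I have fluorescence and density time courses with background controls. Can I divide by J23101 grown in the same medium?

Yes, you can. An identically treated J23101 reference becomes a concern when its cells contain LuxR as well as AHL, because that combination can repress it and inflate every ratio. Your strains carry only GFP and a marker, and TOP10 has no luxR of its own. AHL alone is not known to cause this repression, so the ordinary calculation applies.

1. Correct optical density (OD) with your medium blank and fluorescence (F) with your nonfluorescent control.
2. Find the exponential portion of each growth curve and average S = (dF/dt)/OD across it.
3. Divide each candidate's S by the mean S of J23101 in the same AHL-containing medium. The result is its strength in Relative Promoter Units.
4. Rank the six promoters, showing the spread among replicates so that readers can see which are too close to separate.

Your constructs already match in the ways this comparison requires, and you need no additional reference culture. In your methods, give the medium's AHL concentration and note that none of the strains carried LuxR.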